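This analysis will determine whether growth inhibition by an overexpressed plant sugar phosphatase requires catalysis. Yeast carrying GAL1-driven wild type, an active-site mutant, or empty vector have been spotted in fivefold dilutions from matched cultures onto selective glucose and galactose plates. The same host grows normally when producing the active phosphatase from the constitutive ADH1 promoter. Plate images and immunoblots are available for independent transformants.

Glucose becomes the informative condition when an enzyme is potent enough for promoter leak to inhibit growth, and for induction to make a weakened mutant inhibitory too. This phosphatase is tolerated at ADH1-driven levels, far above GAL1 leak, so it lacks that potency.

We will therefore score galactose as usual, with glucose confirming even spotting. A difference of k dilution steps will be reported as approximately 5^k-fold. Mutant growth near that of the vector, alongside inhibited wild type and comparable protein levels, will support a requirement for catalysis.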